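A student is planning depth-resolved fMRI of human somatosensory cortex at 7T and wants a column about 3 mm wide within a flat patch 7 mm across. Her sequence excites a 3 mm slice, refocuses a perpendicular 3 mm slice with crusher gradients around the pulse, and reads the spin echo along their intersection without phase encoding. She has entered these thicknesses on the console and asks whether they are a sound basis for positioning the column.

Let x run along the line and y across it. Without phase encoding, the recorded profile is S(x) = ∫ m(x,y)w(y) dy, where m is the tissue signal and w is the sequence's weighting. The line's width is therefore the width of w.

A selective pulse of thickness T has an edge roughly T/TBW wide, where TBW is its time-bandwidth product. When saturation slabs define the line, w is whatever they leave behind. T must then cover the head, so the edges can dwarf the gap. That arrangement requires imaging the profile while reducing the gap from a positive value, into overlap if signal permits, or adding thin, sharp bands.

Here, however, the echo comes from the intersection of two slices, and the crushers remove unrefocused signal. Thus w is the refocusing profile, and T is only 3 mm. Taking TBW = 3 for illustration gives edges of about 1 mm, comfortably within the 7 mm patch.

There are no thick slabs and no gap to calibrate. She can position the column from the prescribed thicknesses and proceed with her ordinary checks.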